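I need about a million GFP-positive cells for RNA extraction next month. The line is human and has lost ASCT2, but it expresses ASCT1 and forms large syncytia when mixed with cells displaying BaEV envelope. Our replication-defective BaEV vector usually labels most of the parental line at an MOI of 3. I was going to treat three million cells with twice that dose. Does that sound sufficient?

You would probably get thousands of green cells, far short of a million. Syncytia do not predict vector entry: human ASCT1 fuses cells well, yet on its own it leaves a BaEV stock with about a thousandth of its usual titre. Doubling the dose barely helps. Since you only need GFP delivered, switch to VSV-G. Otherwise, test several doses on this very line, with parental and receptor-free controls, and subtract the background. Divide one million by the measured positive fraction and your sorting recovery to see how many cells you must sort.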